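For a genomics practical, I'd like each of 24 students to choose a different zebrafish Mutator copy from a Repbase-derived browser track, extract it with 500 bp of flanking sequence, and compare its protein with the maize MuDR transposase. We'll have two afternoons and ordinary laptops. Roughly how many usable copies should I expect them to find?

Quite a lot rests on the track's names, which were assigned second-hand. Annotation by similarity hands a reference's label to all its matches, right or wrong, so a long list may rest on very few identifications.

Your track may list thousands of Mutator copies, all named after a handful of consensuses. Repbase's supposedly autonomous zebrafish entries have had shattered reading frames that don't align with Mutator transposases. Unless your release differs, be prepared for no usable copies, and for students who blame their own technique.

Test the consensuses against the Mutator catalytic domain before counting any copies as available. Translate six frames and check for the three DDE residues and surrounding blocks in a curated alignment spanning several Mutator clades, since maize alone is too narrow. Assign copies only from families that pass. If all fail, teach that check as the exercise, with "none confirmed" as the correct answer, which leaves true absence unproven.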